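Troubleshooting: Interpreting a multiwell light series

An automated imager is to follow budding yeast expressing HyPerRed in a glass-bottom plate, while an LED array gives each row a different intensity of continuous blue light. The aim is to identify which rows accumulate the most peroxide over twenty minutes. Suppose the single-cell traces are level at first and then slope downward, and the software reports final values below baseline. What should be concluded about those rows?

Such traces arise when the stimulating light also dims the probe. In budding yeast under continuous blue light, HyPerRed stays constant for a couple of minutes and then declines although peroxide is increasing. Timing and rate may differ on a plate imager. Values below baseline show neither a rise nor a fall in peroxide, and they cannot rank rows, because each intensity produces its own fading.

Add wells of yeast expressing the peroxide-insensitive C199S variant to every row, and image them with the same settings and schedule. Divide each cell's fluorescence by its value before the LEDs came on. Next, divide each normalized sensor value by the mean normalized C199S value from that row and time. A quotient above 1 indicates increased peroxide.

Why does the signal drop? Bleaching that exceeds the brightening is the likely cause, though light-induced acidification or reversible photoswitching may play a part. The correction holds whichever is responsible, provided both probes dim by the same proportion. Go ahead with the added wells and rank the rows by their quotients.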